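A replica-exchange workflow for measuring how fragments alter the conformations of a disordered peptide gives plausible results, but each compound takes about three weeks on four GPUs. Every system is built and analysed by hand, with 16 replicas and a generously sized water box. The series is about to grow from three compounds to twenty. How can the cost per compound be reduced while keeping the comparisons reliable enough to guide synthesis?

I'd shrink the box, use a 4 fs timestep and cut the replica count, which together could plausibly make each compound three to five times cheaper.

Use a rhombic dodecahedron, which saves about 30% of the volume of a cube, sized so that extended conformations from your existing runs stay at least 1.2 nm from their images. Hydrogen mass repartitioning allows the longer step. If you use temperature exchange, switch to REST2, which heats only the solute. Try 8 to 10 replicas spanning 300 to 450 K effective temperature, aiming for 20 to 30% acceptance and regular round trips. Sharing GPUs through NVIDIA MPS often helps further.

Script the building and analysis, but inspect protonation states and ligand torsions yourself. Keep the box and ligand concentration identical throughout, and run one thorough apo reference with the same settings to supply starting structures and the baseline for everything. Unbound frames from the compound runs are an unsafe substitute, since they can be more expanded than apo and make a fragment seem to compact the peptide.

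Before scaling up, truncate your existing trajectories to see when the conclusions stabilise, then repeat those three compounds in duplicate with the cheaper protocol. If their differences disappear, restore run length first.

Screen all twenty, including a known inactive if possible, and extend only the best five or so. Treat differences within the repeat scatter as ties, and check several by NMR before committing to synthesis. For a short peptide that reconfigures quickly, several plain MD runs may be cheaper still.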